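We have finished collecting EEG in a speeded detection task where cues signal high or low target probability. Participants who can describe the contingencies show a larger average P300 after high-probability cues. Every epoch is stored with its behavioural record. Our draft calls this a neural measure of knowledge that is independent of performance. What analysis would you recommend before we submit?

Test that independence first, since even knowledgeable people may show the enhancement only when they use the cue to prepare.

Match correct high- and low-probability trials on response time within each aware participant, at tolerances of 5, 10 and 15 ms, and compute mean(high − low) amplitude. Next, compute mean(fast − slow) amplitude from the outer response-time thirds of high-probability trials.

A matched effect surviving every tolerance supports sensitivity beyond speed. If it vanishes while the speed effect resembles your original, write "proactive cue use". Published results conflict, so let your own comparisons decide.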